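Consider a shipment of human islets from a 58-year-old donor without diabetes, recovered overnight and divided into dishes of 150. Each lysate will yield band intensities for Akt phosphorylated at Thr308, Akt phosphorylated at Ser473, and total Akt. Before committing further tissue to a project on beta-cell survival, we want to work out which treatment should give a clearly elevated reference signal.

Lower mTOR activity at the same time as you add IGF-1. The reason follows from how the bands arise.

Let R be phospho-Akt divided by total Akt. As a rough model, R = B + L × C, where B is baseline, L is added receptor activation, and C is coupling through IRS proteins and PI3K. Dividing by vehicle gives a fold change of 1 + LC/B.

In shipped human islets, sustained mTOR/S6K1 signaling often inhibits IRS, making C small despite a healthy donor. More ligand raises L only until receptors saturate, so the fold change stays near one. Raising C alone may also achieve little. Both factors must be substantial.

Hence, give 100 ng/mL IGF-1 with MSDC-0160, which restrains mTOR, for 90 minutes at 37°C in serum-containing medium. Include vehicle and each agent separately. From 10, 20 and 50 µM MSDC-0160, choose the least that clearly outperforms ligand alone at both residues, and confirm that phospho-S6/total S6 declines.

Experience differs among laboratories, so test the premise. If IGF-1 alone repeatedly raises R, coupling is already adequate.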